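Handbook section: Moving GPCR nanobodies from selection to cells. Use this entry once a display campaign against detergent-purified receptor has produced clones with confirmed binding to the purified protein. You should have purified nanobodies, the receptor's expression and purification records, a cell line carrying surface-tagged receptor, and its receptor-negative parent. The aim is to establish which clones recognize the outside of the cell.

Such clones usually come from receptor that was stabilized with a ligand and then washed. Although nominally empty, this material can yield nanobodies that bind cells only when a particular drug occupies the pocket. In plain buffer, they look like intracellular binders.

1. Give every clone separate wells for vehicle, each expression or purification ligand, an agonist, and at least two structurally different additional antagonists, because the required partner can be unexpected. When space is short, prioritize vehicle and the exact purification compound, as one altered functional group can abolish recognition.
2. Load cells with 10 µM ligand for 30 minutes at 4°C to fill the pocket. Increase this if occupancy, L/(L + Kd), would fall below about 99% after twofold dilution.
3. Add one volume of 500 nM nanobody and allow an hour for binding.
4. Maintain saturating ligand, usually 5 µM, through acquisition, because losing drug can release nanobody.
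5. Gate on the tag and look for fivefold signal over identically treated parental cells, which control for stickiness.
6. Record hits as ligand-independent, ligand-blocked, or ligand-dependent. Test the remainder after permeabilization, since absent staining cannot locate an epitope.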